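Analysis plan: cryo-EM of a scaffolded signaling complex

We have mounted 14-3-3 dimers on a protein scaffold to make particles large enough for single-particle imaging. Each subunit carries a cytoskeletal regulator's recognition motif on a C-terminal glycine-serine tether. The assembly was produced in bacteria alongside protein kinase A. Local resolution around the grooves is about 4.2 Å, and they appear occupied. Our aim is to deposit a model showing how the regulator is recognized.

Residue numbering will be established from connectivity. Docking a known complex would overlook a possible, though sparsely documented, alternative: a tether serine with downstream arginines becomes phosphorylated and binds in reverse.

For each groove, we will follow density from the conserved C-terminal tryptophans of nearby subunits and count residues to the phosphate, allowing at most 3.5 Å per residue. A continuous connection too short for the motif will favor a tether site. Feasible candidates will undergo identical refinement in both directions. A tether without serine or threonine will provide the check. Unresolved assignments will be deposited as backbone and phosphate only.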